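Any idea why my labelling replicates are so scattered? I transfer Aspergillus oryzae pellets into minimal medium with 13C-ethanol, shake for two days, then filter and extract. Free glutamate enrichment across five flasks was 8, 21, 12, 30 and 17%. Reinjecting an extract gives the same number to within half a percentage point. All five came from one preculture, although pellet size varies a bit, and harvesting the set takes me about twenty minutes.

My best bet is that the flasks really differ in how much ethanol they use, starting with uneven inocula. Your reinjections clear the instrument. In order, I'd suspect:

1. Biomass and carryover vary. Large pellets have oxygen-starved cores holding unlabelled glutamate, and any carried-over glucose represses ethanol use. Sieve to a narrow size range, wash twice in carbon-free medium and inoculate equal wet weights.
2. Ethanol runs out or evaporates unevenly, after which unlabelled reserves dilute the glutamate. Match flasks, closures and volumes, and refeed or harvest earlier if it runs low.
3. Label changes during harvest. Glutamate turns over in minutes, so keep each flask shaking until its turn, then filter, rinse and freeze in liquid nitrogen within about 30 seconds.

First, plot your existing values against harvest order, since a trend implicates handling. Next time, take two separately quenched samples per flask, record dry weight and final pH, and measure ethanol at 0, 24 and 48 hours, including in a cell-free flask. Disagreement within flasks points to harvesting or pellet sampling. If duplicates agree, see whether enrichment tracks biomass or remaining ethanol.

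If the scatter persists, grow smaller pellets from a counted spore inoculum, adapt them together on unlabelled ethanol, then wash and split them into labelled medium.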